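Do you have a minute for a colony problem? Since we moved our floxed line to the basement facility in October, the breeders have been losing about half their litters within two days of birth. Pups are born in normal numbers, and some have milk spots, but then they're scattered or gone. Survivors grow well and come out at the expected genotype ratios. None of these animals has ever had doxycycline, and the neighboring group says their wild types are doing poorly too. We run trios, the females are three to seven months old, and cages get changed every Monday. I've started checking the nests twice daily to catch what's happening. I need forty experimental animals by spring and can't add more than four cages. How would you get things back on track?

The likeliest cause is maternal stress from the new room, since the neighbors' wild types are struggling too.

- Stop opening cages to check nests, which can worsen losses. Look from outside, and skip changes from two days before birth until a week after.
- Ask the facility to log vibration, noise, temperature and nighttime light, and move your breeders away from doors and machinery now.
- Provide 8 to 10 g of nesting material and a shelter.
- Use your four cages for separating pregnant females, since older litters in trios trample newborns, and replace the oldest dams.

At six pups per litter, forty animals takes seven surviving litters if all are usable, or 27 if a quarter are. If survival hasn't improved within a month, request another room.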